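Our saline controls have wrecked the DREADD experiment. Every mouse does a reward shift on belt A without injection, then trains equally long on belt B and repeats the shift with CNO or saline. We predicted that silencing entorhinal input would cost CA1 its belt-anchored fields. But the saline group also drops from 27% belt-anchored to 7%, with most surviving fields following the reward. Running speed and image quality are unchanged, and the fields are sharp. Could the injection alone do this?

The injection is an unlikely cause. My best bet is that B is their second belt. CA1 can become mostly reward-referenced in a second environment with the same task and stay so after equal training, perhaps because mice learn that the task is more dependable than the cues. This doesn't happen in every setup, so check it in yours. The earlier reward shift may contribute too, and your design confounds both with injection. Sharp fields and unchanged running also argue against general stress.

The next candidate is belt B itself. Sparser or less distinctive cues encourage mice to track distance from the reward, so compare the belts and match their cue density. Injection stress comes third, and three to five days of habituation to saline should reduce it.

The quickest test is to run your saline mice through another shift on B without injection, then on A after refamiliarising them. Low anchoring on both points to experience, and recovery on B implicates the injection. Recovery only on A could reflect cues or order, so train a few naive, uninjected mice on B first, then A. Good anchoring on B that drops on A points to history. Beforehand, check that position resets to a physical belt marker each lap, because encoder drift in a reward-referenced signal could smear belt fields while sparing reward fields.

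Your CNO versus saline comparison is still fair, but 7% leaves almost no room for a decrease, so a null result would say little about entorhinal input. Don't interpret the drop from A to B in the CNO group as silencing.

For the next cohort, I'd train on one richly cued belt, habituate to injections, and give CNO or saline about 30 minutes before the first ever shift, with training days matched. Include CNO in mice without the DREADD. If you need a within-animal design, counterbalance belt and drug order, and first confirm in a saline pilot that anchoring survives a second test, since counterbalancing won't restore lost anchoring.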